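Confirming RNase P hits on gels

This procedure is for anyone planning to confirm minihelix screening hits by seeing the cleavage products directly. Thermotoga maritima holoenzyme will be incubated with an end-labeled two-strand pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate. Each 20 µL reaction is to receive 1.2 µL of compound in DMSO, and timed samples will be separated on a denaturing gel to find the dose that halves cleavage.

The DMSO this enzyme tolerates depends on the assay, reaching 30% for minihelix cleavage in high Mg²⁺ and salt but only about 2% in routine work with the low-salt mimic. A gel readout does not change that, and these reactions contain 6%.

1. Before preparing stocks, run triplicate compound-free time courses with no solvent, 6% DMSO and 10% PEG 200. Vehicle lanes alone cannot expose inhibition by the vehicle.
2. Load uncut and fully cut standards for each condition, so that bands are assigned and quantified correctly.
3. Plot product/(product + substrate) against time and take the early slopes, because late samples can mask slowing. Require a distinct product band without solvent.
4. Retain DMSO if its slope matches the solvent-free slope. A repeatable drop shows that it inhibits, without telling you why.
5. After such a drop, verify activity and compound solubility in PEG 200, which was adopted through use without a head-to-head rate test. If it fails, titrate DMSO down using stronger stocks.
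6. If it passes, dissolve the compounds in PEG 200, assay at 10%, and load a solvent-free reaction on every gel.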